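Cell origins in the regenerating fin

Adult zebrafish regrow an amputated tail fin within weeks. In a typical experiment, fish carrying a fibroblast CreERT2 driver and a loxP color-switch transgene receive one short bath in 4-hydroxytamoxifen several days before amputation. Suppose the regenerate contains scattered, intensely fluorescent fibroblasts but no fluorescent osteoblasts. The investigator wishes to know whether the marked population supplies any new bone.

Answering no would confuse a bright label with a thorough one. When Cre acts briefly, an inefficient reporter can miss a real fate while marking others vividly. In mice, even reporters sharing the Rosa26 locus can differ over tenfold in recombination. Those rankings do not transfer to fish, so test locally. Treat siblings carrying different reporters in the same bath, measure labeled cells as a fraction of live fin cells, and repeat across clutches. Then score osteoblasts using the most efficient reporter that is expressed in bone. Until then, a contribution cannot be excluded.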